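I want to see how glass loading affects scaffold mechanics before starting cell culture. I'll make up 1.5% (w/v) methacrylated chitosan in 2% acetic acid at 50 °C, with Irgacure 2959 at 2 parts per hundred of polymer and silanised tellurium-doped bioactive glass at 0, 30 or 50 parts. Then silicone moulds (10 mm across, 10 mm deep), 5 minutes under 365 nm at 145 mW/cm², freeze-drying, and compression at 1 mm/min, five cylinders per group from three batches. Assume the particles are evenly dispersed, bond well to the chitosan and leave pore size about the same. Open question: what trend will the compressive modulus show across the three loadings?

If the filled scaffolds came out misleadingly soft despite good dispersion and matching pores, I would first work back to the cure, because the glass-free control cannot reveal shading at the bottom of a 10 mm mould. However, the glass is only 0.45% or 0.75% w/v of the liquid, roughly 0.2 to 0.3% by volume. It will scatter light, but largely forwards, and you are delivering about 44 J/cm². More importantly, you are testing a dried foam, whose stiffness depends mainly on the amount and stiffness of solid in its walls. Reversing the trend would probably take a cure poor enough to cause slumping or collapse, which would be visible and is hard to reconcile with unchanged pores.

The other hidden step is the time the glass spends in acetic acid. Bioactive glass leaches sodium and calcium under these conditions, and silanisation will not fully prevent it. Even extensive leaching would supply only roughly 0.1 M of base against about 0.35 M acid, so the chitosan should stay dissolved. Silica-rich particles and acetate salts would remain after drying, preserving the added solid. This could reduce the reinforcement and make the scaffolds more sensitive to humidity, but is unlikely to cancel the gain in a dry test. Add the glass last, after cooling, keep contact time constant, and store the cylinders desiccated.

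I expect the compressive modulus to rise with loading, with 0 lowest, 30 intermediate and 50 highest. The same mould volume holds about 30% and 50% more solid, and well-bonded particles make up roughly 13% and 21% of the wall volume, so both density and wall stiffness increase. As a rough estimate, the highest loading could be 1.5 to 2.5 times as stiff as the control, with a less distinct step between 30 and 50. That prediction applies to the dry scaffolds, which will be much softer once hydrated for culture.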